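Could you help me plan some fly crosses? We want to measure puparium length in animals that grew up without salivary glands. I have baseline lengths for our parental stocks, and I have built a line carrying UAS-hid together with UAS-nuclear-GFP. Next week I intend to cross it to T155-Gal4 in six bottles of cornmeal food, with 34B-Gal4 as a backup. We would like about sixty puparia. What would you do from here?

A driver listed for the salivary glands may also be active elsewhere, and hid can kill cells wherever it is expressed. That is probably why T155 and 34B, along with AB1 and C147, produce no surviving larvae in this cross. Extra bottles are unlikely to rescue your plan.

First, replace both lines with GawB-derived hsp70-Gal4. Give no heat shock, because its constitutive gland activity is enough for ablation and permits pupariation.

Next, cross it to the reporter alone and check that fluorescence is confined to the glands in every instar. Then set up your hid cross at 25°C. Never let the animals reach 30°C, where you risk inducing Gal4 all over the body.

Feed them fresh paste made from about equal parts dry yeast and water, kept moist, since the glands are thought to lubricate food. Verify that glands are absent with hid and present without it.

Finally, because yields are not established, measure the proportion of hatchlings pupariating in a small batch. Divide sixty by its lower confidence limit to get your minimum starting number.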